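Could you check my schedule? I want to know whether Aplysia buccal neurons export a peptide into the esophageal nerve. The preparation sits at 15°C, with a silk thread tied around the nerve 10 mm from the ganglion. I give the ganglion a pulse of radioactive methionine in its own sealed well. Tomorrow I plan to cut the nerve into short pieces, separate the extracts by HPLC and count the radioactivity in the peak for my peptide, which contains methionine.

Tomorrow is a sensible first collection time. A tied nerve needs three days in the living animal when you are tracing axons by immunostaining. An antibody sees all the peptide already stored along the nerve, so buildup may be invisible, and you have to wait for the disconnected side to fade.

You, however, are counting radioactivity supplied only to the ganglion. The old stores carry no label, and nothing has to disappear before new arrivals can be detected. Transport speed is therefore the right guide.

Estimate the wait as distance divided by the transport rate at your temperature, plus several hours for synthesis and packaging. Cut equal lengths on both sides of the thread, and count the peptide peak from each. Sample the bath outside the well to check for leaks.

A peak of labeled peptide just on the ganglion side, with little beyond the knot, shows export from the ganglion. If counts are low, check incorporation in the ganglion itself before lengthening the chase.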